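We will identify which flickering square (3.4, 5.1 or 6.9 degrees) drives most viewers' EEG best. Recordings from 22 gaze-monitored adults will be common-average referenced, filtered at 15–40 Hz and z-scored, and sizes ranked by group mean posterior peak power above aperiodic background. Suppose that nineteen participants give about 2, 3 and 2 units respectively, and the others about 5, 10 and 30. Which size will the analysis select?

The signal begins as a cortical response to flicker and reaches the scalp with a strength that depends on each viewer's anatomy. Common-average referencing removes what the electrodes share, and filtering discards components outside 15–40 Hz. Z-scoring then equalises overall variance, which might seem to put everyone on the same footing. However, it does not equalise how much of that variance lies in a narrow peak, and removing the aperiodic background does not either. The stated values show that large individual differences survive.

The last step, averaging, keeps magnitude and discards how many people favour each size. For 3.4 degrees, the mean is (19 × 2 + 3 × 5)/22, or about 2.4. For 5.1 degrees, it is (19 × 3 + 3 × 10)/22, or about 4.0. For 6.9 degrees, it is (19 × 2 + 3 × 30)/22, or about 5.8. Three people supply roughly 70% of that last total, enough to reverse the majority's ranking even if their responses are entirely genuine.

The analysis will select 6.9 degrees, although 19 of 22 viewers respond best to 5.1 degrees. To answer the intended question, sizes should be ranked within each participant and the winners counted. That selects 5.1 degrees, with the three strong responders reported separately.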